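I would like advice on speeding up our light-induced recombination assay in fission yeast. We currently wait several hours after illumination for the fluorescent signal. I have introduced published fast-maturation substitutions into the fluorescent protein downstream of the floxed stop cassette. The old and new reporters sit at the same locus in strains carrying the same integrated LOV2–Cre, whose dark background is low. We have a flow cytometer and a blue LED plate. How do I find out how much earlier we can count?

A straightforward time course will answer this. I would be cautious if you had mutated LOV2 to alter its recovery, since that can make the recombinase leaky and change its shutoff less than advertised. That pattern is not universal, and it would need checking with a light and dark screen against the parent. Your substitutions are all in the fluorescent protein, though. The switch is untouched, so you have no reason to screen Cre variants or refit deactivation.

Grow the two strains together under your normal conditions, using three independent cultures of each. Give them your standard illumination and include your usual unlit and nonfluorescent controls. Sample every 20 to 30 minutes until the positive fraction stops rising.

Set gates from the negative controls, and plot the positive fraction against time since illumination. Choose the earliest time at which the new reporter reliably reaches its plateau with well-separated positive and negative cells. Confirm that the two reporters end at similar fractions. The difference between their plateau times is the waiting time you save.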